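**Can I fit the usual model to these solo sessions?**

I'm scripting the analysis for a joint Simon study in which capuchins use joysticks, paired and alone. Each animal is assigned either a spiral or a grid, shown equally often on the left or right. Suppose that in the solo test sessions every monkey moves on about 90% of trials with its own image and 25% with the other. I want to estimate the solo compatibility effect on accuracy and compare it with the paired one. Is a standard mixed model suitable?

**Best answer**

Yes. The solo control breaks down when animals move on virtually every trial, as capuchins with nothing but two-choice training do. Every go trial is then right and every no-go trial wrong, which leaves compatible and incompatible accuracy stuck at 50%. Reports on this differ among labs, which is why your own animals' response rates decide the matter.

Your question already supplies those rates. Moving for 90% of their own images and 25% of the others is clear selective withholding, and it comes from the very sessions you will analyse. Overall accuracy works out at (90 + 75)/2 = 82.5%. Nothing forces the two trial types to match, so the difference between them is a real measurement.

Code each trial as correct or incorrect. Fit a binomial mixed model with compatibility, condition and their interaction as fixed effects, and monkey as a random effect. Report the accuracies and response rates with the estimates as usual, take the solo effect from the compatibility contrast in that condition, and use the interaction to compare it with the paired effect.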